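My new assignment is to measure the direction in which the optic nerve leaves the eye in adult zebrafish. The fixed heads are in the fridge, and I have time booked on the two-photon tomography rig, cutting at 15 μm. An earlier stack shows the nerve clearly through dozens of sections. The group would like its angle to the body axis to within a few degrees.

A quick endpoint measurement would credit the nerve with any sideways drift of the stack. Just 2 μm per cut looks seamless yet fakes nearly 8°, and registering on the nerve would remove real slope too.

I'll embed the heads among 90 μm fluorescent beads, a few hundred per plane. Being spheres, they should stay centred across successive sections, so their apparent movement gives me differences between plane offsets. I'll match their centres, pin one plane at zero and fit every offset simultaneously by inverse-variance least squares. Only after subtracting those offsets will I trace the nerve.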